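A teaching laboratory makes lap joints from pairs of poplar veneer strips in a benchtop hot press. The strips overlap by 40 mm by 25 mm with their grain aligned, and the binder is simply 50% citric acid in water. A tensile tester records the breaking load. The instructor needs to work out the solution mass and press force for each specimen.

Breaking load reflects bonding across the overlap. Bonding comes from acid esterifying the wood's polymers, which requires close contact. One coating already supplies that interface, so treat one strip and leave its partner bare. Coating both equally invites severe delamination, although the cause remains unproven.

The overlap is 0.001 m², so 134 g/m² requires 0.134 g of solution. Dry for six hours at 60 °C. Force equals pressure times area, making the 3 MPa peak 3 kN. At 180 °C, therefore, apply 1.5, 3.0, 1.5 and 0.5 kN for 5, 10, 2.5 and 2.5 minutes.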